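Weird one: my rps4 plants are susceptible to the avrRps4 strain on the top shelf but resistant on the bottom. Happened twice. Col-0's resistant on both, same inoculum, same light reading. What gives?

Your top shelf is probably warmer, from rising air and the lamps underneath. In Col-0, rps4 mutants can be resistant at 22°C yet fully susceptible at 24°C, because their backup resistance fails with less warmth than RPS4 does. That backup involves RRS1B/RPS4B, which also recognises AvrRps4, and the heat-sensitive gene SNC1. The shift isn't consistent between labs, so check it in your own conditions.

Humidity is the runner-up, since damper air favours the bacteria and shelves can differ in airflow and drying. Log both at rosette height for 48 hours, and check the leaves with an infrared thermometer. If the top is warm, even by two degrees, you can even things out by raising the trays off the shelf on a wire rack or adding a gentle fan. If it's damper, match the covers and watering.

To pin it down, split one batch between cabinets at 22 and 24°C (or your two shelf readings) with matched humidity, moving them at least three days before infiltration. Inoculate at OD600 0.001 and count on days zero and three, with six plants per group. Include an empty-vector strain to reveal any general growth difference, and rps4 rps4b or eds1, which should be susceptible at both temperatures.

If temperature does reproduce it, measure RPS4's contribution near 24°C, staying well below 28°C, where Col-0 can lose resistance too. If it doesn't, compare covered and uncovered trays, then swap plants between shelves at inoculation to see whether conditions before or during infection matter. Meanwhile, keep each experiment on one shelf with genotypes intermixed, and use the double mutant if you need dependable susceptibility.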